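Beside the brain of a newly hatched planarian flatworm, where ovaries will form, many cells express the germ cell marker nanos but lack a second marker, piwi-1. They are probably ordinary body cells, so counting nanos alone inflates the female germ cell tally.

In mouse placenta, the vessel-labelling tool Cdh5-CreERT2 also marks some trophoblast, the tissue bordering maternal blood, probably because it expresses Cdh5 too. Fetal vessels are then overestimated. In each case, a new setting supplies additional owners of a trusted label.

**Exercise**

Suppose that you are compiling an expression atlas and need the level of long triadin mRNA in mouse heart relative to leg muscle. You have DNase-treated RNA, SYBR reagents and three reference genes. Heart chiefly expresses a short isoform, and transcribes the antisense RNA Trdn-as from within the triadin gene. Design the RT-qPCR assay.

**Solution**

A single identifier must keep its meaning across tissues, and wherever something else carries it, the target gets the credit. The far 3′ exons correspond to nanos or the vessel label. Their additional owner is a non-coding cardiac RNA: the Trdn-as promoter works in both directions, and its sense product splices an unannotated first exon onto them. Distal primers would give heart too high an atlas entry.

Cells can be stained for a second marker, but these amplicons are identical, so the distinction must come from primer position. The forward primer has to lie upstream of the internal promoter. Place it in shared sequence around exon 8, avoiding the cardiac-specific end, and amplify across the splice into skeletal-specific exons 9–10. Check these landmarks in your annotation, since numbering varies. Label the entry as including intermediate isoforms such as TRISK51, unless long reads resolve them.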